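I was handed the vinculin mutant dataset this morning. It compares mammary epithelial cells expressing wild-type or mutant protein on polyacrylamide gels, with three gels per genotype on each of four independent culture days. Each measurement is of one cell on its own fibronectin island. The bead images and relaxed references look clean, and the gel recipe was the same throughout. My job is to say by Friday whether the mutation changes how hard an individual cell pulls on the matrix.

Does an adhesion mutant call for a coverage series? It would if I were asking about sheets, where controls can relax sharply on closing while a perturbed group stays put, flipping the comparison. But these cells sit one to an island, and the question is about individual cells. There is no sheet to close.

I'll compare the genotypes directly. I'll compute root mean square traction under each cell with identical settings, average by gel and then by day, and report the log ratio of mutant to wild type with a confidence interval across days.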